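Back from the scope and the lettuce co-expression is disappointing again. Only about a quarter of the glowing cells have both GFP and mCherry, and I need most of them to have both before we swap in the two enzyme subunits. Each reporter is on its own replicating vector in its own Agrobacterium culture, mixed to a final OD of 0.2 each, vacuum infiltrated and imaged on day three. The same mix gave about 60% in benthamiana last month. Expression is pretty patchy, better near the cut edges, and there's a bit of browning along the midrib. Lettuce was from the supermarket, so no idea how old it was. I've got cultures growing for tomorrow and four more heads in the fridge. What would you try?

My best bet is poor infiltration, given the patchiness and better edges. Tomorrow, use detached, slightly wilted middle leaves, remove the midrib and nick the blade. Resuspend in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone, with 0.01% Silwet L-77. Pull vacuum for two minutes, release and repeat until the tissue is uniformly translucent. Blot well and keep humid at about 22°C, since standing liquid encourages browning.

Compare OD 0.2 and 0.5 each, splitting leaves between treatments and including one fresh head, as age could also be hurting you. Image on days three and five, because lettuce may be slower. A buffer-only piece will show whether the browning comes from the bacteria or the handling.

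Count green-only, red-only and doubles separately at the edges and interior. If doubles are common in the bright patches, delivery is the problem. If one colour dominates, increase the weaker strain. If even well-soaked areas stay near a quarter, too few replicons are probably establishing per cell, or they are competing.

Since benthamiana only reached 60%, I'd also start cloning both subunits as two cassettes within a single replicon, so they amplify together. Two replicons on one T-DNA would arrive together, but each still has to start replicating, and one may do so much less often. If a single replicon is too large, put both cassettes on one non-replicating T-DNA with P19, accepting a possibly lower yield.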